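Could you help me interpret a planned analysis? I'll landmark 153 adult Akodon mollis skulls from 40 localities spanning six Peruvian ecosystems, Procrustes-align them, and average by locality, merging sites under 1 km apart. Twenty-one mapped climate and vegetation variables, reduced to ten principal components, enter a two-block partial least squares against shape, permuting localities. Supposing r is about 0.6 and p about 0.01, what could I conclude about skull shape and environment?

I start with what each step does besides its intended job. Averaging and merging remove duplication within a kilometre, but mapped climate is interpolated and stays similar over much greater distances. The leading principal components then concentrate those broad geographic gradients. Neighbouring mice also share ancestry, so their skulls can resemble each other without any environmental influence.

Shuffling localities destroys that spatial structure, treating all 40 as independent. Could this matter enough? If they behave like roughly 10 to 15 independent clusters, which is plausible across Andean valleys, a p of 0.01 could easily become unremarkable.

I also notice that PLS chooses axes to maximize covariance. With ten predictors, many shape variables and 40 means, chance alone could give an r of roughly 0.5. Permutation allows for that optimization, but 0.6 is less impressive than it sounds.

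I would conclude only that shape and environment covary across these sites, with significance probably overstated. An association beyond geography cannot be judged until it is tested, and adaptation would need further evidence. I would rerun the PLS against a null that preserves spatial structure, such as Moran spectral randomization, and check prediction with whole regions held out.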